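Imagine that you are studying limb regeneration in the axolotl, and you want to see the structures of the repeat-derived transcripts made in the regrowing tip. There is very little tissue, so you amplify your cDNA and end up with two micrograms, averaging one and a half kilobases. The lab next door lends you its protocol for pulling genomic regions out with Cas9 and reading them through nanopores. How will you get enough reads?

Start by counting ends. Multiply the micrograms by three and divide by the length in kilobases, and you get about four picomoles. Your neighbours, with thirty-kilobase fragments, have a twentieth of that.

Their protocol trusts phosphatase to silence old ends. But every end has two strands, and the 3′ hydroxyl is still there. We think that, once tailed, it joins the phosphorylated strand of the adapter while the strand carrying the motor stays unjoined. That adapter rides through your washes, enters a pore and brings nothing to read. You can lose over half your pores this way.

So your most important move is to take that hydroxyl away. Put your two micrograms in 50 microlitres of transferase buffer with 20 units of terminal transferase, 0.1 millimolar ddGTP and 0.25 millimolar cobalt chloride. Leave it for two hours at 37 degrees Celsius, kill the enzyme at 75 for twenty minutes, and purify on beads.

Now use your heat-labile phosphatase, for thirty minutes at 37 and then five at 80. Add ten picomoles of Cas9-guide complex and give it fifteen minutes at 37.

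Cas9 holds on after cutting, so most reads would come from the PAM side. Chew it off with a thermolabile protease, for ten minutes at 56 and then fifteen at 70, adjusted to suit your enzyme. That is worth about a factor of four. Finally, dA-tail, ligate your adapters, and clean up with 0.4 volumes of beads and Short Fragment Buffer.

How will you know it worked? Watch the first half hour, when you should see barely any adapter. Plenty of adapter suggests the block was incomplete, and idle pores suggest too little adapted target. Then look for reads heading both ways from every cut. Do check, because experience extends only to abundant human repeats on R9.4.1 flow cells, and rarer targets may give you far less.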